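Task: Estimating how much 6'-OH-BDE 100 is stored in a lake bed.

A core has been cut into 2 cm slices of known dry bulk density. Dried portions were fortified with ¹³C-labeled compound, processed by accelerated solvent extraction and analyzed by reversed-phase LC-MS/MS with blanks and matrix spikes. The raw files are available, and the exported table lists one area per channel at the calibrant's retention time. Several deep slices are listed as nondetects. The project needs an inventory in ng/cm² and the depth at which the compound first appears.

Cause: Such a table comes from software picking one peak where the analyte can occupy two. Native and labeled 6'-OH-BDE 100 partly convert to a slightly earlier-eluting, unidentified OH-pentaBDE with the same transitions. Extraction increases the conversion beyond what calibrants show. A parent-only ratio holds only while both forms convert equally and the parent stays measurable. Weak slices can therefore become false nondetects, shrinking the inventory and making the first appearance too shallow.

Remedy: Reintegrate the raw files before interpreting the profile.

1. Compare an extracted spike with a solvent standard to establish the product's offset in both channels. Estimate the extent of conversion there, since no general figure exists.
2. Find the labeled pair afresh in each run, because matrix moves retention times. Use a window that covers both peaks and those shifts.
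3. Count only native peaks that align with labeled ones and have the confirmation transition. Others may be different isomers. In every nondetect, examine the product position too.
4. For all runs, including standards and blanks, add parent and product areas within each channel. Divide the native sum by the labeled sum to obtain R.
5. Calibrate as R = a × (native/labeled concentration ratio) + b. Calculate C = [(R − b)/a] × M/W, with M as ng of label and W as grams of dry sediment.
6. Multiply each C by dry bulk density in g/cm³ and by 2 cm, then total the slices. State how remaining nondetects were treated, and reassess the deepest detection.

Checks: Mark slices supported by the product alone. If its share of the area differs between channels, investigate unequal conversion, standard impurity or coelution. Similar response of parent and product is an untested assumption. Give summed-area label and native spike recoveries with the inventory, which could still be little more than half the true amount.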